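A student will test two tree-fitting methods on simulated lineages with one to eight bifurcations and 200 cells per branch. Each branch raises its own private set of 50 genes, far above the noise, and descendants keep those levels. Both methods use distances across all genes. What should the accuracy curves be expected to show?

Enlarging a synthetic structure can spoil it as a test. In Splatter's paths mode, for example, unrelated segments increasingly run close together, so that some methods decline for reasons other than complexity. This requires a new branch to be able to head towards an old one.

Here it cannot. Every branch moves along genes that no other branch changes, and nothing is reversed, so no branch can fold back towards an unrelated one in expression. No projection intervenes to fold them together.

The curves should therefore reflect how each method handles additional branches, although the design cannot foretell the winner. The student should score all eight levels against the true labels, and attribute any decline on these trees to the method.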